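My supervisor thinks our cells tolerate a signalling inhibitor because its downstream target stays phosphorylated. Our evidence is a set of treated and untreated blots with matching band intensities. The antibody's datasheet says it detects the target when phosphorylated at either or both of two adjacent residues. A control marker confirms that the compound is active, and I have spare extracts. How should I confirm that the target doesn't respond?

Most people would raise the dose and blot again. Yet at any dose, protein that drops from two phosphates to one still binds this antibody. A shrinking double population and a growing single population can thus produce matching bands.

Use the antibody as bait instead, and let a mass spectrometer distinguish what it catches. Digest 100–200 µg per extract, after denaturation, reduction and alkylation, with an enzyme that keeps the two-site epitope whole. Add a fixed quantity of heavy-isotope peptide for each phosphorylation state, desalt, and bind to antibody-coupled beads overnight at 4°C. Track total target through an unmodified peptide with its own beads and standard. After washing, read the eluates by MALDI, looking for two light/heavy pairs offset by 79.97 Da.

Each state's response is its treated light/heavy ratio over its untreated ratio, divided by the fold change in total target. Run several captures, since technical variation can reach about a quarter. A reproducible drop in the double state would overturn your supervisor's reading.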